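A geneticist whose software reports one deletion would naturally assume that the other copy of the gene is intact. Yet a fixed read-depth filter can reject a second, larger deletion, possibly because coverage is uneven. An affected person then looks like a carrier.

Someone testing steel for prion contamination likewise expects the protein to survive digestion and shrink. On steel it can survive without shrinking, perhaps shielded by attachment, and be dismissed. In each field, a criterion suited to familiar positives throws away real ones.

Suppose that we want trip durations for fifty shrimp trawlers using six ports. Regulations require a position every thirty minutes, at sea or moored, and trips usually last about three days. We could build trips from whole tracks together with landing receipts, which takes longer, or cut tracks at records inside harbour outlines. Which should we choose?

A record inside the outline is the counterpart of the depth threshold and the shrunken protein. Calls without one go unseen, and two voyages become one that can look more than twice as long. Whatever the regulations say, something like one trip in eight can lack a port record at either its start or its end.

Take the longer route, unless gaps near ports prove negligible. Here there may be no rejected record to reinstate, and marking gaps settles nothing, so the visit must be deduced. Look for boats that vanish inbound and reappear outbound with time left for a stop after allowing for travel. Set the distance, speed and gap thresholds port by port, confirm with receipts, and end or begin each trip at the dock time implied by distance and speed.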